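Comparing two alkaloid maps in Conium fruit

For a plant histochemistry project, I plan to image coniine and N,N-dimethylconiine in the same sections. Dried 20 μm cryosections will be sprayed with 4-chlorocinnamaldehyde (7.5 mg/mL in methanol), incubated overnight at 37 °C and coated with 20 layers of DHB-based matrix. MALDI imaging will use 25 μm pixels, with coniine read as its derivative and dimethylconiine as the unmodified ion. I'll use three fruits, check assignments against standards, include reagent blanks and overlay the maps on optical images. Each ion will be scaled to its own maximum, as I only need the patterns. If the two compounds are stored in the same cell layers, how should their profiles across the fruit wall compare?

I'm really comparing two permanent cations: coniine forms an iminium with the aldehyde, near m/z 276.15, while dimethylconiine is already quaternary, near m/z 156.17. Both should ionise well, and scaling removes any constant difference in yield. Local suppression could reshape the profiles, but probably in similar ways. Without the alkaloids I should see only background at those accurate masses, which the blanks and coniine derivative's chlorine pattern help me check.

My main worry is that methanol could move the untagged dimethylconiine. But tagging doesn't anchor coniine to the tissue, and both it and its derivative are also soluble, so the reagent and matrix sprays act on both. To create a false difference, one would have to travel roughly two or more pixels, about 50 μm, farther than the other. Fine droplets drying within seconds should mostly cause smaller, shared blurring. Overnight, a dry section offers little liquid for diffusion, although pooling or condensation would change that.

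Could coniine evaporate instead? The free base is volatile, but stored coniine should be largely a salt, and derivatisation makes it involatile. Some loss would mainly dim its map, and only strongly layer-dependent loss would shift the peak.

I therefore expect the two profiles to peak in the same layers of the fruit wall and fall away together, with modest differences in width and noise. I wouldn't interpret a one-pixel offset. If dimethylconiine looks much broader or spills beyond the tissue edge, I would image an adjacent underivatised section with sublimed matrix before inferring different storage.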